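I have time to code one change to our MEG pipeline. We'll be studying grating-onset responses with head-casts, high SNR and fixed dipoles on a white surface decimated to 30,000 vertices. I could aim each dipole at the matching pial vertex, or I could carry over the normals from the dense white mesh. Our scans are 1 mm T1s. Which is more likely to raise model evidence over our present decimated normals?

Compare the options by how far each takes you from where you are now. One measures the same thing more exactly, and the other measures something different. Extra exactness helps only if the resulting change is large enough for the sensors to distinguish, and it can't repair a poor premise.

The premise here is that columns stand perpendicular to the white matter boundary. Dense-mesh normals keep it, and swing your dipoles by roughly 10°. Even at good SNR, simulated errors only start to show at roughly 15°. That is probably why neither dense nor patch-averaged normals raise the evidence on this surface, and you would have spent your one change for nothing.

Take your first option, known as link vectors. They swing the dipoles by roughly 25° and improve fit in most people. A bigger swing needn't be a better one, so this is an empirical point, and it rests on limited data.

Your scans are adequate. The step to get right is decimation: remove vertices from one surface, retain exactly the same ones in the other, and copy the triangles across. Decimating them separately destroys the pairing. Leave the sources on the white vertices, subtract each white position from its pial position, normalise, and recompute the lead fields. Then invert the same recordings both ways, taking a free energy advantage above 3 as a real improvement.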